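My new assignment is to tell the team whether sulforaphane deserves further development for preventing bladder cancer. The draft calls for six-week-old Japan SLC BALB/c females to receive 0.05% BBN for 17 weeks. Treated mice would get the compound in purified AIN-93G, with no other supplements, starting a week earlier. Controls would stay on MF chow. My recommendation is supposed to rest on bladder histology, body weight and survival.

The two arms must have the same base diet. On MF, these females mostly get invasive carcinoma of the renal pelvis or ureter, and that is likely what makes them lose so much weight and die early. AIN-93G without added alanine, on exactly our schedule, prevents the severe weight loss and nearly all of that cancer through week 17 by itself. An inert compound could look wonderfully protective.

The bladder slides could mislead me in the opposite direction. I should expect bladder cancer in less than a fifth on chow and close to half on the purified diet, so the same inert compound could look harmful. The diet also alters gut bacteria and dampens inflammatory gene expression in the upper tract, but whether either change causes the protection is unproven. I can't correct for an ingredient nobody has identified.

Then there is the choice of mouse. Bladder prevention calls for C57BL/6J males. The females make sense if the team wants upper tract prevention, with both arms on MF and the feed recorded.

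For that version I would first pilot a few females in our own room, since I can't assume the pattern carries across facilities. I'd chart weights and water use and be prepared for up to a third or so to die unexpectedly. Each mouse would have both pelves, both full ureters and its bladder sectioned on declining, on being found dead or at week 17, because the tumors are frequently one-sided. With C cancers and U unexamined animals among N mice, I'd report C/N to (C + U)/N.

Decline with invasive upper tract cancer would clear that version to proceed. Decline without it would send me looking for another cause, and healthy, tumor-free mice would have me checking feed, vendor and BBN intake.

Our development decision concerns the bladder, so I'm rewriting the draft for C57BL/6J males on a single base diet, with and without sulforaphane.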